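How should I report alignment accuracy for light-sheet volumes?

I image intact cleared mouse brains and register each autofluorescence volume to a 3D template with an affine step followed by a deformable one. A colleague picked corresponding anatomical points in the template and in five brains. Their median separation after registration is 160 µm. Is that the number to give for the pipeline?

Give it as combined annotator and algorithm error. Manual picking can contribute more than the registration does, even without sectioning, and picking twice won't expose a habitual mistake. To separate the contributions, use a volume with a known deformation.

Have your colleague define about 20 landmarks across the template. Tilt and shift a copy, apply a warp from a real registration, alter its contrast, and store the transforms. Register it with your usual settings. Have her mark the unregistered copy without seeing the transforms or output.

Write G for the true mapping back to the template, T for the estimate, a for a landmark, s for its true position in the copy, and h for her pick. Verify that G(s) returns a. Then report three distributions, in micrometres, beside your real results: |G(h) − a| for her, |T(s) − G(s)| for the pipeline, and |T(h) − a| for both.

If her error is near 160 µm, your evaluation probably cannot resolve anything smaller. Avoid subtracting it, because the conditions differ. The pipeline's simulated error will be optimistic, as the copy is undamaged and shares the template's anatomy.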